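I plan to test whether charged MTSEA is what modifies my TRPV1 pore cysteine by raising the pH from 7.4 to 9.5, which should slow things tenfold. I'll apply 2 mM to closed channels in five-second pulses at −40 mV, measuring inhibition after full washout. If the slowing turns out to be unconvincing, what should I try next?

Many would suspect reversible block, but measuring after washout excludes that. Look instead at your reliance on one strong stimulus. A response pushed almost as far as it can go says little about changes in the push. Immunologists meet this when a protein densely coated with a chemical tag favours tag-specific B cells so heavily that a gene's influence on their dominance is invisible until the coating is thinned.

Your dense coating is the 2 mM. Even a tenth of the charged reagent might sustain a brisk reaction, tempting you to credit the neutral form.

Millimolar MTSEA nearly saturates modification at one TRPV1 site, apparently because the cysteine is exposed only slowly. There, tenfold depletion costs only about half the rate, and a more reactive thiolate need not help. To see whether yours behaves likewise, add 0.1 mM runs at both pH values. Work out charged and neutral concentrations using a pKa of 8.5, and plot the time constant against the reciprocal of each, without forcing the line through zero. Prefer the species giving one rising line, and check the rank order, since the most dilute point can dominate the fit.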